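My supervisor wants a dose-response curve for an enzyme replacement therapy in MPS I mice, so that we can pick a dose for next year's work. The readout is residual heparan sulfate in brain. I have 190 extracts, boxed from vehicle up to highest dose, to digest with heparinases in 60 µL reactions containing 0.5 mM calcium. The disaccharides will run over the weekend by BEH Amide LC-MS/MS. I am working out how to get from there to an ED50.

My curve needs separation that lasts all weekend. Calcium-containing digests reportedly wear down BEH Amide resolution fast, and overlapping isomers could masquerade as uncleared substrate. Simply heating them would not prevent that. After digestion I will first add 3.2 µL of 50 mM EDTA, an excess at 2.5 mM, to protect the column. Then I will heat and filter through regenerated cellulose, as polyethersulfone or polypropylene may contribute PEG-like peaks. Calcium's role is unproven, so I will shuffle the run order and inspect resolution in pooled controls before fitting anything.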